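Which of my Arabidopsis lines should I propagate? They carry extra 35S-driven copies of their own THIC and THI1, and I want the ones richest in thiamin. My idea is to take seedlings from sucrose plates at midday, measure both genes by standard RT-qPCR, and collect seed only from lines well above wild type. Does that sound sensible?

**Best answer:** You could lose good lines that way. With this pair, free thiamin can rise over tenfold while both transcript totals look wild type. The transgenes might simply add little RNA, but the stronger explanation is that the native copies are turned down to compensate.

Run transgene-specific RT-qPCR next to your totals, making sure wild type is blank. Then measure thiamin and its monophosphate and pyrophosphate separately by LC-MS/MS, because expression alone does not ensure accumulation. Propagate the expressing lines with the best vitamin values, even if their totals are unremarkable.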